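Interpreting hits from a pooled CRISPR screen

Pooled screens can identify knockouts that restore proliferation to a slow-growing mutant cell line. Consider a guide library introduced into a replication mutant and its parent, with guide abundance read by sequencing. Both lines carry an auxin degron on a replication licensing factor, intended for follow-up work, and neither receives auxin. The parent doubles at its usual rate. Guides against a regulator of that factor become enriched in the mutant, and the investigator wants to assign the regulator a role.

Retest the hit in cells whose licensing factor is untagged. An uninduced degron can reduce abundance by around an order of magnitude, even without TIR1. The parent may have protein to spare while the mutant is acutely sensitive to dosage. Normalizing to control guides cannot reveal this, because every cell in the pool has the tag and its effect can differ with each knockout.

Prepare parental, mutant, knockout and mutant-plus-knockout cells in both backgrounds, and measure growth in independent cultures. In each background, the knockout's effect is the growth rate of mutant-plus-knockout cells minus that of the mutant. Also compare uninduced protein levels at matched cell cycle stages, using an antibody to the factor itself.

A benefit in untagged cells validates the hit. If tagging alone helps the mutant, the screen began with a suppressor already present. If improvement requires tag and knockout together, report both. Restoring normal expression should reverse any rescue caused by low dosage. Tags vary and many do nothing, so matching levels and mutant phenotypes justify the ordinary interpretation.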